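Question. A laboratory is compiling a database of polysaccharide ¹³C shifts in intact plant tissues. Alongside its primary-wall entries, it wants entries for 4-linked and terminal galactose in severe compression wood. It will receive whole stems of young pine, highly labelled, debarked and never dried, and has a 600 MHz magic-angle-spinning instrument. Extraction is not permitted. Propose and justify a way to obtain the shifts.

Model answer. One polymer is being catalogued in two very different matrices. It is tempting to reuse a method because the chemistry is unchanged, but the matrix governs motion and order, and these decide which experiments can separate a polymer's signals.

Primary-wall galactan is mobile enough for direct-polarisation INADEQUATE. Compression-wood galactan is known to be relatively rigid and disordered even in undried tissue, with broad lines lying under cellulose. Mobility selection and INADEQUATE would leave gaps in the entries, or invite filling them with cellulose shifts.

The laboratory should separate compression wood from the galactan-poor opposite wood and record identical cross-polarisation proton-driven spin diffusion spectra. Mixing should last 30 ms, so that a slice through C4 mainly reports that carbon's own residue. The 4-linked entry comes from subtracting the opposite-wood slice from the compression-wood slice at 78.5 ppm, and the terminal entry from doing so at 69.5 ppm. The reference is scaled first on cellulose at 89 ppm. Shifts are deposited only if they withstand changes in that scale and form a full galactose pattern.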